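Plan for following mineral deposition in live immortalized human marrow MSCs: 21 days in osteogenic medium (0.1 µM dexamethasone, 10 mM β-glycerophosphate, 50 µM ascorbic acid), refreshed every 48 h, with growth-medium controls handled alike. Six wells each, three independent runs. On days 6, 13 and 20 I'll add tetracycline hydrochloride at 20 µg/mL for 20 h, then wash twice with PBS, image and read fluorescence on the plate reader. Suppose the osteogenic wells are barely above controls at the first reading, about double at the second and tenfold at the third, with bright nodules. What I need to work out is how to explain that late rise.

Tetracycline binds calcium at mineral surfaces and stays there through washing, so the fluorescence should track accessible mineral. Its concentration in bright nodules argues against a general increase in cellular autofluorescence.

One concern is that the label changes the process it reports. Tetracycline can inhibit mitochondrial translation and interfere with crystal growth. However, 20 µg/mL is about 40 µM, against roughly 1.8 mM calcium in typical medium, so calcium depletion is negligible. Exposure is limited to three 20-hour pulses a week apart, and only two precede any substantial part of the late deposition. Some slowing is possible, but explaining the result would require the drug to cause extensive nodular mineralization selectively in osteogenic wells, while identically treated controls stay dim. That is unlikely.

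Label retained from earlier pulses could also contribute to the last reading. The earlier signals were small, however, so even complete retention would account for only about a ninth of the final excess over a steady control baseline, and that label would itself mark mineral.

Finally, 10 mM β-glycerophosphate can support calcium phosphate precipitation without true bone formation. A delayed, nodular pattern fits cell-associated deposition better than general precipitation from the medium, although the dye cannot establish that the mineral has the structure of bone.

The late rise is best explained by progressive matrix mineralization during osteogenic differentiation. In the first week, the cells mainly proliferate and commit. In the second, they build ascorbate-dependent collagen matrix and increase alkaline phosphatase, which releases phosphate and removes inhibitory pyrophosphate, allowing the first crystals to form. In the third, those crystals grow and seed further deposition, producing nodules with many more tetracycline-binding sites. The tenfold figure describes fluorescence relative to controls and should not be read as a tenfold difference in mineral mass.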